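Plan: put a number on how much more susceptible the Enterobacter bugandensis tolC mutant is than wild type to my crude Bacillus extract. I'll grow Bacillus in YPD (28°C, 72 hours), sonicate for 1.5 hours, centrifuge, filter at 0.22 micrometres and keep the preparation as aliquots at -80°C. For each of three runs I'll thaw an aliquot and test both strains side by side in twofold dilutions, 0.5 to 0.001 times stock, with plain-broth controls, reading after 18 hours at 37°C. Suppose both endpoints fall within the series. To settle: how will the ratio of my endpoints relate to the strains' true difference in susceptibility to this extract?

My first thought is that the active ingredients are unquantified, so another preparation could be stronger or weaker. But each endpoint is the strain's inhibitory concentration divided by the stock's unknown concentration, and both strains receive the same thawed aliquot. That unknown cancels in the ratio, as does any uniform loss of potency during sonication, filtration or storage. A new batch with different proportions of active compounds could give a different ratio, but the question concerns this extract, and all three runs use it.

Next I wonder about the spent YPD, which makes up half of the top well and could change nutrients or pH. To distort the comparison, it would have to shift one strain's endpoint by about a dilution step. That is conceivable at 0.5 times stock, but the carryover halves at each step, and Enterobacter grows readily in rich media. I would check pH and a medium-only dilution if an endpoint landed at the very top, but I would not expect this to drive the result.

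That leaves the resolution of the series. Each observed endpoint lies at or above the true threshold by less than a factor of two. The rounding goes in the same direction for both strains and partly cancels, leaving the ratio within about twofold of the true value. An observed eightfold difference would thus be compatible with roughly four- to sixteenfold. Since both endpoints fall within the series, neither is merely a bound.

I therefore expect the wild-type endpoint divided by the mutant endpoint to estimate the true fold difference in susceptibility to this extract, to within about one dilution step. I would calculate it within each run and report the geometric mean and range, as a property of this whole preparation under these assay conditions.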